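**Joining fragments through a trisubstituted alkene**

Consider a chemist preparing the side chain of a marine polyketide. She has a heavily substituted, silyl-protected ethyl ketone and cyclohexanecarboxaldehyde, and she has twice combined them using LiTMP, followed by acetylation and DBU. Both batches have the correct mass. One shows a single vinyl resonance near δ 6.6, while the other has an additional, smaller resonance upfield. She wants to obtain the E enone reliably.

Alkene ratios from this sequence can reflect how warm the enolate became two reactions earlier. Above −30 °C, expect roughly 3:1 E/Z. Increasing the DBU is therefore an unreliable cure, as is recooling an enolate already warmed. Instead, deprotonate with 2 equivalents of LiTMP at −78 °C for 30 minutes, allow 20 minutes at an internal −50 °C, and recool before introducing the aldehyde. This normally gives excellent E selectivity. The scope and mechanism remain uncertain, so test unfamiliar ketones at different enolization temperatures and compare their crude vinyl integrals after elimination.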